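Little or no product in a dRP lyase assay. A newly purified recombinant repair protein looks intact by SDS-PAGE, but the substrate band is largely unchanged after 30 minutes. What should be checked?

Check the assay first by running Pol β on the same substrate, alongside a no-enzyme lane and an alkali-treated product marker.

If Pol β also fails, confirm complete UDG treatment and incision, and that the label is on the 3′ end of the damaged strand. The shift is small, so use a long 20% urea gel. Add borohydride only afterwards, because reduced dRP cannot be eliminated.

If Pol β works, titrate your protein from 10 nM to 1 µM against 50 nM substrate for up to an hour, as weak lyases barely turn over. Keep salt near 50 mM, and try a fresh, buffer-exchanged preparation, since intact protein can be misfolded. Remove any N-terminal tag that could obstruct the active site.

Unlike Pol β, Bacillus subtilis LigD apparently needs the one-nucleotide gap filled first. If yours could be similar, try a pre-filled nick with a dangling dRP or, if it polymerises, add 0.6 mM MnCl₂ and 10 µM templated nucleotide without EDTA, counting sealed strands as product. If this and borohydride trapping are also negative, the protein may simply lack the activity.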